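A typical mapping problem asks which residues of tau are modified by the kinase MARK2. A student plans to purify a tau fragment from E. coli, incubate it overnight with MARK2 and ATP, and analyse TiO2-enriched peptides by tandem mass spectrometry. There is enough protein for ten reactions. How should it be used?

Spend at least three reactions on tau plus ATP alone and three on the complete mixture, processing all identically. Bacterially expressed substrates can yield phosphosites without added kinase, so identification alone cannot implicate MARK2. With α-synuclein and PKR, about half the sites also occur in controls, and only sporadically, which makes replication necessary. Outcomes vary among laboratories, so check this tau batch.

If the controls are clean, assign reproducible sites to the MARK2 preparation. Otherwise, first try crediting only sites whose normalised peak areas rise beyond replicate scatter, and call the rest possible targets.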